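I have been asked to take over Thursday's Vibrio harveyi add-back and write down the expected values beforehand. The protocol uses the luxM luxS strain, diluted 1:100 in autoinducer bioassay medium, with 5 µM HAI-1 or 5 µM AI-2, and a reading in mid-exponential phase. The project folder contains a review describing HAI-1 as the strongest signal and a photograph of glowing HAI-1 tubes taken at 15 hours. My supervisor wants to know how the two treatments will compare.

Light reflects every signal present at the moment of reading, because any receptor left empty keeps phosphorylating the same relay. Even a bound receptor is only partly inhibited. I therefore need Thursday's full blend, which a ranking of signals cannot give me.

First I list the synthases. LuxM and LuxS are gone, but CqsA remains. Its CAI-1 accumulates mainly near stationary phase, so the photographed tubes may have held two signals, while mine will have essentially one. If I doubt the timing, I can test fluids collected during growth with a CAI-1 reporter.

Next I look for a matching blend. A luxS cqsA mutant makes only HAI-1, and it is dark. I will write down HAI-1 at about 0.1% of AI-2, three decades lower on a log plot. I won't adjust that using exoprotease or kinase measurements, since they don't predict light.

I also want to see HAI-1 doing something. I will cross both signals at 0, 0.1, 0.25, 1, 5 and 25 µM. AI-2 should flatten above roughly 5 µM. At 0.1–0.25 µM AI-2, I expect 0.1 µM HAI-1 to double the light, with little gain from more.

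For each well I will subtract the blank from the light and divide by optical density to get R. The mixture is more than additive if R(both) exceeds R(HAI-1) + R(AI-2) − R(vehicle). That boost will also tell me the stock works, even if it leaves cells dark by itself. I must check that the vial contains the D-isomer, as the L-isomer is essentially inactive.

Other labs get mixed results, and the CAI-1 account is an inference, so I will check both. I'll reread the plate at 15 hours and give HAI-1 to a triple synthase mutant with and without a CAI-1 source. My written ratio applies only to the early reading.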